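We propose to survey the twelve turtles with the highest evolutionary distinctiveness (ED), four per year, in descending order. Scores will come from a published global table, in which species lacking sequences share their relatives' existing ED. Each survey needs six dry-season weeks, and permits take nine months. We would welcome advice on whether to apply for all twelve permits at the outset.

Your schedule depends partly on values inferred from other species. Rules built on familiar cases can misjudge unfamiliar ones: vessel-tracing software trained on eye and chick membrane photographs overcounts branches in skin, possibly because the vessels look different.

Your unfamiliar cases are the unsequenced turtles. Their likely error runs the other way, since sharing ED undershoots by about a third to a half for randomly omitted species. A deserving turtle could go unvisited. Evidence differs among labs, so check this before applying.

Please don't let imputed scores count equally with tree-derived ones. Place the missing species taxonomically, sample complete dated trees, and compare the ranking by median ED with yours. Apply first for species that make the top twelve in most trees.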